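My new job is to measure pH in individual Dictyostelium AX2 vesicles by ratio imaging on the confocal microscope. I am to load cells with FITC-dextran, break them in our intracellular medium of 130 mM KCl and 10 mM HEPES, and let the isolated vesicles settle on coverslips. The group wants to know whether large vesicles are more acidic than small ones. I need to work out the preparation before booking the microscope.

The 130 mM KCl is what stands out. When these vesicles are isolated in more than about 25 mM monovalent ions, they stick together and lose acidity. I could mistake a clump for one large vesicle, and my pH values would be too high as well. Imaging them singly won't undo what happened in the tube. Not every lab gets the same result, so I need to look at this with our cells.

First, I'll make 20 mM HEPES/Tris pH 7.3, 210 mM sucrose, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM dithiothreitol. This is the change that matters most. The recipe has a record of giving mildly acidic vesicles, though it wasn't established by testing it against high salt.

Next, I'll load three batches of cells and wash them in phosphate buffer as usual. I'll split each between the sucrose buffer and our medium, matching osmolarity, pH and timing, then break the cells and use rapid differential centrifugation at 4 °C. I'll skip iodixanol, because ATP does little to restore acidity lost during that slow purification.

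Then I'll inspect both preparations for clumps, wash them into the low-salt buffer, and image promptly, with and without 1 mM ATP. ATP should lower the pH by about 0.3 units, but nobody has established that it rescues salt-exposed vesicles. Each preparation gets a control with 2 µM nigericin to collapse the gradient. For the calibration curve I'll still use high potassium with nigericin.

Finally, I'll compare them, which will reveal whether our medium does harm without telling me how. If neither preparation is more acidic than its control, I'll troubleshoot before sizing anything. If both are similarly dispersed and acidic, our medium can stay for isolation. If ours consistently gives more clumps or higher pH, I'll do the whole size series with sucrose-isolated vesicles.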